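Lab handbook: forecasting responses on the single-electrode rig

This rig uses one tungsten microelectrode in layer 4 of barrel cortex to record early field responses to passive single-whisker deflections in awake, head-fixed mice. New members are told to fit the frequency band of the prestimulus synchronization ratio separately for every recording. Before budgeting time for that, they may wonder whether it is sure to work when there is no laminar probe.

Yes, it works with one electrode, because a single channel near layer 4 is all it needs. In this preparation the conventional 1–5 Hz band understates predictability, and fitting the band increases held-out variance explained by roughly half. That size is typical and is not promised for every recording, and most variability will remain unexplained.

1. Collect a few hundred trials and lock away 30%, so that band selection cannot inflate the score.
2. Filter causally, so the response cannot leak into its predictors.
3. Reduce the onset-subtracted first 25 ms to two principal components, and bin their weights into quintiles to provide prediction targets.
4. Subtract the −1000 to −200 ms mean from the last 10 ms before stimulation, to capture momentary activation.
5. Divide candidate-band power by 1–50 Hz power over the preceding 2 s. Try upper edges from 5 to 40 Hz, because the optimum, usually near 27 Hz, varies between recordings.
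6. Train a Gaussian-kernel support vector machine on both features, choose the edge by five-fold cross-validation, and log variance explained on the locked-away trials.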